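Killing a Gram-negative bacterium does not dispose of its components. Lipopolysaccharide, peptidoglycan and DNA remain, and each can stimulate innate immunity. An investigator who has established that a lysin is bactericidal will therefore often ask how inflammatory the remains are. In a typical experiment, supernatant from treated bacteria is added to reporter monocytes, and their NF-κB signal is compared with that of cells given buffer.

The answer can depend on how sterility is achieved. Conventional 0.22 µm filtration may abolish activation altogether, so the primary sample should remain unfiltered. Its sterility is verified by plating 100 µL, with residual lysin neutralized, and finding no colonies after incubation at 37°C at least overnight. A filtered portion of the same preparation serves only as a comparator, and a weaker response from it indicates activity lost in handling. Retention of lysin-bound aggregates is the suspected cause. Because neither that mechanism nor its generality is established, each new enzyme needs this pairing.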